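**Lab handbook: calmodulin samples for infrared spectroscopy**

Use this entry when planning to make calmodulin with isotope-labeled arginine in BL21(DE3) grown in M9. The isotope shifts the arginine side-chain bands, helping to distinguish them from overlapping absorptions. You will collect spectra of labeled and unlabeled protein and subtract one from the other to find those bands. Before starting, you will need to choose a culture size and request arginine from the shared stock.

1. **Budget for 80–120 mg/L of free arginine.** Ubiquitin made in this strain in M9 labels poorly up to about 40 mg/L and well in this range, so skimping can waste the stock. Multiply by 1.2 when weighing the hydrochloride.

2. **If stock is short, try a smaller flask first.** For example, 20 mg supplies 200 mL at 100 mg/L. You lose yield but preserve the concentration.

3. **Pilot 0, 40, 80 and 120 mg/L, in duplicate if affordable.** The ubiquitin pattern is unconfirmed for calmodulin, and results vary between labs.

4. **Keep the timing identical throughout.** Feed at an OD600 of about 0.6, add 1 mM IPTG after 30 minutes, and express for three hours. This is a usable schedule, not a proven optimum.

5. **Measure arginine-containing peptides by mass spectrometry.** Compare them with the zero-dose control to obtain the labeled fraction, because only labeled residues give shifted bands.

6. **Choose the production dose.** If 120 mg/L is inadequate, try more label, split feeding or an arginine auxotroph. Otherwise, scale up at the lowest dose that labels well enough.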